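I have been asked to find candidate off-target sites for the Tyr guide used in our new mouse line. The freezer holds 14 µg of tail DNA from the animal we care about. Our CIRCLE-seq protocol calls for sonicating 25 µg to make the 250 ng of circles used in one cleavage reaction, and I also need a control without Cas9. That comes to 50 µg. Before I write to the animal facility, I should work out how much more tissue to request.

I may need none. My estimate treats 1% recovery as fixed, but recovery can depend heavily on how I break the DNA. With enzymatic fragmentation, a few micrograms can supply a reaction. I will digest 4 µg in EDTA-free buffer to about 300 bp, make circles as usual, and divide their mass by the input. Dividing 500 ng by that fraction gives my real requirement, and about 4% recovery would suffice. Evidence for the gain is thin, so I will let this pilot decide whether I request tissue.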